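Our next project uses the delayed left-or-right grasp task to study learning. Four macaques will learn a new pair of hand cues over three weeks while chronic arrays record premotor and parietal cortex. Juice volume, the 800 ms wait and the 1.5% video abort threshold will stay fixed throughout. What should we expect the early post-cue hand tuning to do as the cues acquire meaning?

A fixed rule doesn't guarantee fixed behaviour. Subjects can develop habits within the margin that a rule allows, and if those habits grow with training, their neural consequences will trace out a learning curve too.

As a monkey comes to understand the cues, it might start readying the appropriate hand with a barely visible shift. Early tuning could then rise, and you would overestimate how much the cortical representation of the cue had changed. So a rise is plausible, perhaps very uneven across animals, but it would have two readings. Whether training actually builds such habits is my conjecture.

What we do know is that movements specific to the instructed hand can slip under a threshold like yours, and they may produce a passing burst of tuning. Save both hands' motion from the first day, always with a reference preceding the cue. For each animal and training stage, decode the instruction from motion on completed trials, using a cross-validated linear discriminant over cue and wait, and compare with permuted labels. If motion accuracy and the burst climb together, report the change as possibly movement-related. Rest the learning claim on whether tuning also grows in monkeys whose motion remains at chance.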